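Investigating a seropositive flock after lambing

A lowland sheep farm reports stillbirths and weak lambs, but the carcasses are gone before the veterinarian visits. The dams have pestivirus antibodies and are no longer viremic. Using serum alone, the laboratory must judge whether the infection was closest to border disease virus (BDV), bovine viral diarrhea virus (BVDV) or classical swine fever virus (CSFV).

Include CSFV genotypes 1 and 2 in the initial neutralization panel, preferably with two genotype 2 strains, alongside BDV, BVDV and, where available, the CSFV-related ovine pestivirus. Antibodies to this ovine virus tend to rank genotype 2 above BDV, and BDV above genotype 1. A lone genotype 1 reference therefore invites a false diagnosis of border disease.

Determine endpoints in parallel and represent each species by its maximum. A genotype 2 titer at least four times those for BDV and BVDV suggests a CSFV-related infection and requires official referral. Because supporting evidence is narrow, seek sequence confirmation from later losses.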